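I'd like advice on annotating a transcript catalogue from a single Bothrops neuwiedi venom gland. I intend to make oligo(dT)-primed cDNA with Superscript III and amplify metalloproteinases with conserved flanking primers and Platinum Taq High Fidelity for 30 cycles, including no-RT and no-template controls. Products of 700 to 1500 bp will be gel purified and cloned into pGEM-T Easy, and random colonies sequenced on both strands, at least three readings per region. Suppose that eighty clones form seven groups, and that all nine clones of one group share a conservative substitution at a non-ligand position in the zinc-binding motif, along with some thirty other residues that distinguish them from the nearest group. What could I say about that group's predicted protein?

You could annotate it as a distinct predicted metalloproteinase isoform, with a real substitution in a zinc-binding motif that retains its ligands.

Could copying errors have produced that change? Reverse transcription and 30 cycles of high-fidelity PCR should leave roughly zero to two errors per clone, mostly at scattered positions. For all nine clones to share one, it would have to arise very early in a lineage that then dominated the group, which is unlikely with abundant venom gland transcripts. Nor could such errors supply thirty other shared differences. Template switching can shuffle existing variants, but it wouldn't normally invent this residue. Use the group consensus and treat changes seen in single clones as probable errors.

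If the three histidines and catalytic glutamate of HEXXHXXGXXH and the downstream Met-turn are intact, the protein probably binds zinc and is catalytically active. Report the substitution by position and assign the class from the domains encoded. Keep the label “predicted”, since the sequence doesn't establish presence in venom or substrate specificity.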